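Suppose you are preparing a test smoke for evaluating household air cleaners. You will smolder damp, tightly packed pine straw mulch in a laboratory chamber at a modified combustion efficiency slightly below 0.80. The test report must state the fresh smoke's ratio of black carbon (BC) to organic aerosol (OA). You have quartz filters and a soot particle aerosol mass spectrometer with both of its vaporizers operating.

**1. What goes wrong if you count every carbon cluster as BC?**

The ratio comes out higher than thermal-optical analysis gives. In this sort of smoke, C₅⁺ and heavier clusters outweigh the lighter ones by about nine to one. Charring of organics by the laser is the likely cause, though it is unproven.

**2. How should you calculate the ratio instead?**

Keep the laser on, obtain BC from just C₁⁺, C₂⁺, C₃⁺ and C₄⁺ (m/z 12, 24, 36 and 48), and divide by OA. This removes the disagreement with thermal-optical BC/OA, whatever produces the heavy clusters.

**3. How do you decide which number goes in the report?**

Your instrument and laser settings could behave differently, so sample the same smoke onto filters. Analyze them with NIOSH-870, correct for adsorbed vapor, and divide elemental carbon by 1.8 times organic carbon. Retain the all-cluster ratio if it matches this value. Report the filter result if both sums fail, and the four-cluster ratio if it alone matches.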